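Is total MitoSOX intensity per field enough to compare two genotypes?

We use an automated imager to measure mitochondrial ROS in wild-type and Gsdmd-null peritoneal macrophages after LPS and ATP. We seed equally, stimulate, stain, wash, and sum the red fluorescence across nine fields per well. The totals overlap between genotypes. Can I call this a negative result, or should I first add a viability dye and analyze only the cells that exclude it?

Neither option settles it. Ruptured wild-type cells stop contributing to field totals, and selecting dye-negative cells discards those with open GSDMD pores.

Image both genotypes with and without 5 mM glycine, which prevents bursting but leaves the pores functional. Add it an hour before ATP and include it in every subsequent solution. Check that it brings wild-type lactate dehydrogenase release down to about the knockout level, and shorten stimulation if it does not. SYTOX cannot verify protection because it enters through pores. Normalize background-subtracted totals to matching unstimulated wells, checking for nuclear MitoSOX staining. If wild type pulls ahead only with glycine, lysis was probably masking its higher ROS.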